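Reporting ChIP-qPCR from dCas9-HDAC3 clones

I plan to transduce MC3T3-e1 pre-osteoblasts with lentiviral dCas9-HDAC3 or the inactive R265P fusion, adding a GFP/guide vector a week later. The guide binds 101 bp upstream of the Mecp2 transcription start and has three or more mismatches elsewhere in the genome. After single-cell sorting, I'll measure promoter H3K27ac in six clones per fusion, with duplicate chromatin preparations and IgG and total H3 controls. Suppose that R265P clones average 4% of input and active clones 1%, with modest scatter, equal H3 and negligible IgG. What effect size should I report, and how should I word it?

By harvest, each cell's lineage has undergone two transductions, sorting and weeks of expansion with the fusion at its promoter. The measurement therefore reflects a sustained state, potentially including acetylation lost secondarily to reduced transcription. Clonal drift or transgene silencing could distort it, but both groups share that history, and modest scatter across six clones each makes these unlikely explanations for a fourfold difference.

Bound dCas9 might also obstruct the promoter or displace nucleosomes. However, R265P clones carry the same guide and essentially the same bulky protein, while equal H3 argues against differential nucleosome loss. Negligible IgG means that background barely affects the ratio.

The effect to report is a 75% reduction, or fourfold lower signal, relative to R265P. Suitable wording is: “H3K27ac at the Mecp2 promoter was 75% lower in clones expressing targeted dCas9-HDAC3 than in clones expressing the inactive R265P fusion (1% versus 4% of input; ratio 0.25; six clones per fusion), with comparable total H3 and negligible IgG recovery.” Average the duplicates within each clone and give a confidence interval for the ratio. The result supports loss of promoter acetylation that depends on functional HDAC3.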